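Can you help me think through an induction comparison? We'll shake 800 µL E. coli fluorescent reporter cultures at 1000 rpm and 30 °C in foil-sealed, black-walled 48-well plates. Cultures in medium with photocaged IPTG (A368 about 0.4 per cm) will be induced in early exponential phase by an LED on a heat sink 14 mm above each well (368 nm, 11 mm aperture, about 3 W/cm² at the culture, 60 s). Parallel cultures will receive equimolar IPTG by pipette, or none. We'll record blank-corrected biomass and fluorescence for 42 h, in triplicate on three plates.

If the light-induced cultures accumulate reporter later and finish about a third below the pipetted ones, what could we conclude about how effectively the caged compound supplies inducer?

Photocaged IPTG releases inducer when it absorbs light, but nearly all the absorbed energy ends up as heat in the culture. Whether that matters depends on the dose and the volume.

Your 11 mm aperture covers about 0.95 cm², so 3 W/cm² for 60 s delivers roughly 170 J. With a liquid depth of around 0.8 cm, the absorbance is about 0.3, meaning that half the light, some 85 J, is absorbed in the medium. Warming 800 µL takes only about 3.3 J per degree, giving a rise of roughly 25 °C before losses. The black walls absorb further light, and the heat sink cools only the LED. Shaking will pass some heat to the plate, but a sealed plastic well cools over minutes. As a rough estimate, your cultures could reach 45–55 °C.

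That is enough to cause heat shock, interrupt growth and, at the upper end, kill cells. The UVA dose of 180 J/cm² can also delay growth and cause oxidative damage. Your pipetted cultures experience neither stress.

You therefore couldn't conclude that the caged compound supplies inducer less effectively. Later expression and a final signal one third lower could occur even with complete release. Dividing by biomass won't resolve this, because stressed cells can also make less protein per cell.

I would first measure the temperature in a spare well of the same medium during exposure. Then reduce the dose substantially, starting with a time series at around 50 mW/cm² for up to 60 s, which should warm the culture by less than a degree. Include ordinary-IPTG cultures given the same illumination. To test inducer supply directly, illuminate caged medium without cells, bring it to 30 °C, then add cells and compare it with equimolar IPTG. A shortfall that persists there would point to incomplete release or an effect of the photoproducts.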